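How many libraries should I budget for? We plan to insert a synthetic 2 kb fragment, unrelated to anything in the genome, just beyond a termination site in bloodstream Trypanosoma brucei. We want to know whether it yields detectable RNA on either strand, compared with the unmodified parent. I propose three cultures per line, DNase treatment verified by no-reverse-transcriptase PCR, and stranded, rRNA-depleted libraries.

Best answer: Most people would ask about contaminating DNA, but your verified digestion covers that.

Your counts will lump several RNA classes together, and a sum can conceal a change in one part if the others stay large or move against it. Total bending in a crawling worm, for instance, can stay level while undulation rises and turning falls. In trypanosomes, depletion recovers 10–100 times more baseline antisense than poly(A) selection, probably explaining why it misses local peaks after loss of the DNA base J. Unfamiliar termination mutants therefore need both preparations.

That masking requires existing signal at the sequence being counted. Your parent lacks the fragment, so its baseline is zero, and any RNA from the insert counts towards your answer. Budget for the six depleted libraries, add the fragment to your reference, and count uniquely mapped reads on each strand.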